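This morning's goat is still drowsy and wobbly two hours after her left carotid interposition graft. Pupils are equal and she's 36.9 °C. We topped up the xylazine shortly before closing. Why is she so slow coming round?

Most likely it's the xylazine, since goats are very sensitive to it and being cold prolongs recovery. Have your vet see her now.

1. Prop her sternal, warm her with forced air toward 38.5 °C, and withhold feed until alert.
2. Check for bloat, neck swelling and pale gums, and measure glucose and saturation. Give oxygen below 94%, and dextrose if hypoglycemic. Labored breathing or an expanding neck is an emergency.
3. With the vet, give atipamezole, about 0.05 mg/kg intramuscularly. Expect improvement within 15 minutes, watch for resedation, and provide other analgesia, since xylazine's is reversed too.

Equal pupils don't exclude a stroke. If she stays dull once warm and reversed, circles, or has one-sided weakness or blindness, scan the graft urgently and run blood gases and electrolytes. Next time, skip the late top-up.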